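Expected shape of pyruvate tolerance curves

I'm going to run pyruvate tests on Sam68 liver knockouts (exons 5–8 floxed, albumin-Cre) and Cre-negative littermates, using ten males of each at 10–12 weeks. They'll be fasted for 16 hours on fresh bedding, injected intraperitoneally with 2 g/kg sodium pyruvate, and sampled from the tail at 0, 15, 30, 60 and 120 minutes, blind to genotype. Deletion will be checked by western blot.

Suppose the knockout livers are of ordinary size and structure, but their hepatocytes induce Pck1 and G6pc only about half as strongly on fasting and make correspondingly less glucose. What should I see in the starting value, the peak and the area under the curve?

Expect a modestly lower starting glucose, a lower peak and a smaller area under the curve in the knockouts. Both groups should rise to a peak at roughly 15–60 minutes and then fall towards baseline, with the knockout curve running underneath.

After 16 hours, liver glycogen is largely spent and blood glucose depends heavily on gluconeogenesis, so weaker Pck1 and G6pc induction should lower the fasting value. The large pyruvate load then tests that pathway's capacity, and the gap should widen around the peak. Blood glucose is unlikely to be halved, because the kidneys still make glucose, counterregulatory hormones defend the fasting level, and concentration also depends on disposal. Report both total area and area above each mouse's baseline. Both should fall, and the latter shows that the response to pyruvate is smaller beyond the lower starting point.

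Could this reflect disturbed liver development? Albumin-Cre begins acting in late fetal life, but deletion becomes complete only over the first postnatal weeks, well after the liver has formed. More directly, these livers have ordinary size and structure, and their adult hepatocytes have a defect sufficient to explain the curves. There is no reason here to expect a developmental problem that would alter the prediction.

With ten littermate males per group, a defect this large should be detectable, most clearly at about 30–60 minutes.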